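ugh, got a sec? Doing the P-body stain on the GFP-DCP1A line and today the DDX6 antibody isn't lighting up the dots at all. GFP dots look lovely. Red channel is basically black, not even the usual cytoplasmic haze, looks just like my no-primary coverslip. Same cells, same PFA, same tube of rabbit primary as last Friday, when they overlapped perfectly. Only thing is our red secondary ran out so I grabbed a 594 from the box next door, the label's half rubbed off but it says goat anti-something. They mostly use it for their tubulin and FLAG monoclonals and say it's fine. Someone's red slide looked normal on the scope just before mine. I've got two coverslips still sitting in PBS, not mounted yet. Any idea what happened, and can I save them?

You almost certainly picked up an anti-mouse secondary. Tubulin and FLAG monoclonals are usually mouse, so it would work next door but miss your rabbit primary.

Both coverslips should be fine. If they've already had primary, wash three times in PBS, add a red anti-rabbit at about 1:500 in block for an hour in the dark, then wash and mount. The wrong secondary shouldn't interfere, and far-red anti-rabbit works too if that's all you can borrow. If they haven't had primary, just stain as usual with the right secondary.

Try one first, keeping the other in PBS at 4°C. If the dots return, you have your answer. If not, repeat the DDX6 incubation on the spare, followed by a proven anti-rabbit.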